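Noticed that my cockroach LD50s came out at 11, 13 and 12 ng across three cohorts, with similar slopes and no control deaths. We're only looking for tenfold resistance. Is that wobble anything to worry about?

No, that's very good repeatability. Your highest and lowest LD50s differ by less than 1.2-fold, and shifts of up to about twofold are common between runs of a healthy bioassay. With similar slopes and no control deaths, tenfold resistance will stand out clearly.

Assuming these are your susceptible cohorts, use about 12 ng as the baseline, so a tenfold resistant strain would come out near 120 ng. Report the three estimates with their confidence intervals and go ahead with the test strains. Run a susceptible group alongside each batch, match sex and age, and weigh a sample so that size differences don't distort your resistance ratios.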